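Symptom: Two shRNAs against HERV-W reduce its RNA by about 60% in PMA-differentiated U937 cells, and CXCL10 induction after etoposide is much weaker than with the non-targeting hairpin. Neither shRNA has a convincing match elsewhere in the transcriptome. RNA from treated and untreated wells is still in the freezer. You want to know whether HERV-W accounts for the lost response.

Possible cause: Other endogenous retrovirus (ERV) families may have dropped too. ERV double-stranded RNA stimulates interferon and NF-κB signaling, which can activate ERV promoters, so removing one source might quiet unrelated ones. Sequence searches cannot reveal this. Evidence for such spread is limited and the mechanism is unproven, so check your stored RNA.

Action:
1. Select about five other families expressed or inducible in these cells, including distant ones. Lacking expression data, begin with HERV9NC, HERV4 and HERVK3.
2. Align and cluster each family's copies. Put primers in each cluster's most conserved stretch, and confirm that they cannot amplify HERV-W.
3. Assay them alongside HERV-W for each hairpin, with and without etoposide, including no-reverse-transcriptase wells.
4. Compute the fraction remaining, 2^(−ΔΔCt), against reference genes and the non-targeting hairpin.

Interpretation: If others drop, report that CXCL10 induction weakened when several families declined after HERV-W targeting. If their confidence intervals rule out a meaningful decrease, report specificity among those tested. Matching results from both hairpins cannot replace this check, because both would trigger any feedback.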